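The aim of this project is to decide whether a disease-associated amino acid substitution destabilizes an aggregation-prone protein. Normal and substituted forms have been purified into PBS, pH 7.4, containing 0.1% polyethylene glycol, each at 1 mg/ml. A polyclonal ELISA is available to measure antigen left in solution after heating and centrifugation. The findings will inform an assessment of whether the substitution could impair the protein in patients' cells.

The stock buffer contains only about one gram of polymer per litre, whereas cells contain hundreds of grams of macromolecules per litre. Such crowding promotes self-association and can expose a weakness that dilute buffer conceals. We will therefore draw no conclusion of normal stability from buffer alone.

**Groups.** Protein form will be crossed with medium to make four groups. One part protein will be mixed, by positive-displacement pipette, with three parts stock buffer or 40% (w/v) Ficoll 70 in that buffer. Every group will contain 250 μg/ml protein, and two will contain 30% Ficoll.

**Data collection.** Following a pilot spanning 37–70°C, temperatures will be spaced 2°C apart through each transition. All groups will undergo the two-hour incubation together, with three or more replicates and corresponding 4°C controls. Tubes will then be cooled and centrifuged for 20 minutes at 10,000 × g. Supernatants will be read against standards of matching Ficoll content.

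**Primary analysis.** Recovery will be calculated as 100 × heated signal / cold signal for the same form and medium. The fitted temperature of 50% recovery is T50, and ΔT50 is the substituted form's value minus the normal form's. We will present confidence intervals for each ΔT50 and for the primary contrast, ΔT50(Ficoll) − ΔT50(buffer). A contrast interval wholly below zero will indicate a selective disadvantage in Ficoll. Agreement between the forms in buffer will not overrule that finding.

**Secondary analyses.** To exclude a sedimentation artefact, a repeat will equalize Ficoll at a low concentration after cooling and before centrifugation. Gel filtration will identify soluble oligomers, whose epitopes may be masked. A gained cysteine will be followed up on gels with and without reductant, and function will be assayed at physiological temperature.

**Limitations.** Too little is known to predict a typical shift. Attribution to crowding will require several Ficoll concentrations and comparisons with dextran and sucrose. The endpoint reflects irreversible change and measures neither equilibrium stability nor intracellular folding.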